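In a section of mouse heart, nerve fibres stain brightly for PGP9.5. Nevertheless, the far bulkier muscle makes most of this supposed nerve protein. A blot of ground-up heart mainly follows the muscle, and can miss a substantial loss of nerves however often it is repeated.

In zebrafish embryos, cxcr4b marks progenitors of paired brain structures called habenulae. At 28 hours, though, the two stained patches are mostly neurons of the nearby pineal, so a mutant without the progenitors can pass as normal. Both markers belong to more cell types than their users suppose.

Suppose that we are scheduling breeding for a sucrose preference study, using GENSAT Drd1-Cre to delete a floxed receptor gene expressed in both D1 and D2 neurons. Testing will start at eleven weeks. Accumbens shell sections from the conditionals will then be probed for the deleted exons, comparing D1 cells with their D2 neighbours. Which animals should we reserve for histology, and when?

The schedule presumes that one promoter singles out one population. Where such exclusivity fails, another population's contribution is misattributed, and replication simply repeats the error. D2 neurons stand where the muscle and pineal stood, with the added difficulty that they are also our reference. Loss in them would make an efficient deletion look weak, while a phenotype needing loss in both types would be called D1-specific.

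This driver can deplete a floxed gene's mRNA in most shell D2 neurons. Developmental recombination is a possible explanation, and other alleles may behave differently, so schedule the check ahead of behaviour.

1. Reserve several age-matched conditional, Cre-negative and, if obtainable, germline-null mice.
2. Process them together, co-labelling Drd1 and Drd2.
3. Set thresholds from Cre-negative and null tissue, then score blind. A deletion probe can leave about a fifth of null cells positive.
4. Calculate each type's retention as (conditional − null)/(Cre-negative − null). Treat the deletion as D1-specific only if D1 approaches zero and D2 approaches 100%.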